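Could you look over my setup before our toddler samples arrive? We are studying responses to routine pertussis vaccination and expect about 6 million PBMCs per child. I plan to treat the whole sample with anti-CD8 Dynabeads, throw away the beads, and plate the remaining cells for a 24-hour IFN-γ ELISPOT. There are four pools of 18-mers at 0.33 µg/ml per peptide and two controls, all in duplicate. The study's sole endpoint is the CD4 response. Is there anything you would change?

Go ahead as planned. Discarding the beads wastes scarce blood when you also need a CD8 result, because the attached cells could supply that assay directly, given tenfold more peptide. Your only endpoint is CD4, so the fraction you need is the one you are keeping. Those cells remain unbound, retain their accessory cells and receive a suitable dose. Confirm that CD8 depletion exceeds 95%, resuspend in 1.2 ml, and plate 100 µl per well. That just fills your twelve wells, each representing 500,000 starting PBMCs.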